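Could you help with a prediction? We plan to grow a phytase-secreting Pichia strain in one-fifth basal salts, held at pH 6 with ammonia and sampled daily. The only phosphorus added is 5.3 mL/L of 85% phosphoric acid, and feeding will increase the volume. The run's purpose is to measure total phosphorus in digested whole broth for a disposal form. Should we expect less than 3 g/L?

Your recipe is heavily diluted, and cells on reduced rations can underperform however much fuel they get. Here, less acid draws in less ammonia during neutralization, leaving little nitrogen in reserve. Secreted protein can then be destroyed between daily samples, possibly because starving cells release proteases. A run meant to deliver phytase would need about 5 g/L ammonium chloride from the start.

But you are counting phosphorus atoms in the whole broth, and neither starvation nor proteolysis changes their number. Your acid supplies about 78 mM, or 2.4 g/L of phosphorus, which the feeds dilute. Run it as written, and expect less than 3 g/L.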